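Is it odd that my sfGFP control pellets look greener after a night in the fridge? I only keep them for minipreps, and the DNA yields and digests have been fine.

No, that's normal. GFP needs oxygen and time to form its chromophore, and a dense overnight culture is short of oxygen, so some of the protein is still colourless when you spin it down. It carries on maturing in the fridge, and sfGFP is stable enough that the colour builds up.

It has no bearing on the plasmid, as your yields and digests show, so carry on as you are. If the pellets need to wait more than a day or two, drain them well and keep them at -20 °C.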